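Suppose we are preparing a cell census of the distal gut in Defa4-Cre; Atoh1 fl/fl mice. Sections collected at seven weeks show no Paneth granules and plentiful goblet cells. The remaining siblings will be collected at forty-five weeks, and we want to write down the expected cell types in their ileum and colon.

Start with how a section acquires its cells.

1. Most epithelial cells are replaced within days, so the late census reflects the stem cells then supplying each crypt.
2. Constitutive Cre remains available throughout life, and deletion is heritable. Rare stem cell recombination, or reversion of a recombined cell, could therefore make mutant crypts accumulate. This explanation is untested, but shows why the seven-week result cannot simply be carried forward.
3. The possible loss thus covers every Atoh1-dependent lineage: Paneth, goblet, and enteroendocrine. Ileal tuft cells can bypass Atoh1 and need separate assessment.
4. Deletion still requires driver activity, which confines the loss to the small intestine.

At forty-five weeks, therefore, predict an enterocyte-dominated ileum depleted of all three lineages. Predict a normal colonic complement of colonocytes, goblet, enteroendocrine, and tuft cells.

This matches the sparse evidence, which comes from a TNF-overexpressing background and does not establish onset or extend to other drivers. To test it, stain for lysozyme, MUC2, chromogranin A, and DCLK1. At each age, divide mutant counts per crypt-villus unit by age-matched control counts. Falling goblet and enteroendocrine ratios reveal the widening phenotype.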